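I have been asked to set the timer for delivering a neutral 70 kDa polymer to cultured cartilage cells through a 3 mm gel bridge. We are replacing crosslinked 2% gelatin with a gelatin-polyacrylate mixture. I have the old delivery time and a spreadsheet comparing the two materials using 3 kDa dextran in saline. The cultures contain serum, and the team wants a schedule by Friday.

I could divide the old time by the spreadsheet's ratio, but that assumes size affects both bridges alike. A molecule this large may have half the small dextran's mobility in gelatin and half again as much in the anionic mixture. I could end up running current about three times longer than necessary.

That pattern has not appeared consistently across labs, so I need my own measurements. I will put 3, 10 and 70 kDa dextrans through both materials, using three or more channels each. I will use culture medium, since serum can slow transport substantially.

For each channel, current, resistance and length give me E = IR/L. Front speeds over equal times with power on and off then give μ = (v_on − v_off)/E. If the biggest dextran leads, I will check its charge without dismissing the result.

My first estimate of arrival time will be t = 3 mm/(μE), using the new bridge's 70 kDa mobility and operating field. I will also watch for rising resistance, which could signal polyacrylate loss.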